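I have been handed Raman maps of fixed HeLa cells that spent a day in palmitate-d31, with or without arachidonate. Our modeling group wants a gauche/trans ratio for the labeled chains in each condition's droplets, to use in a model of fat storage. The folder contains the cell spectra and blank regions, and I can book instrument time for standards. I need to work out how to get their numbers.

Disorder broadens the C–D band and raises its wavenumber, so my ratios depend on references that reproduce its shape. Palmitic acid-d31/oleic acid mixtures miss the ordered band of palmitate-loaded droplets, and that error would pass straight into the model. I need the phospholipids DPPC-d62 and DOPC, with those droplets expected near pure DPPC-d62.

I will dry spots from chloroform at half-unit intervals of x = DOPC/DPPC-d62 from 0 to 8, checking their uniformity and their match to both conditions. Cubic Hermite regression of the baselined, normalized 2000–2300 cm⁻¹ bands gives me y(x). Then I can fit droplets to αy(x) + βb + γν + δ, where b is my blank, ν is wavenumber, and α and β are nonnegative.

Next I will simulate matching bilayers by molecular dynamics, fit their palmitoyl gauche/trans ratios to p + rxⁿ/(q + xⁿ), and convert each x. The curve should climb from roughly 0.15 and flatten just above 0.4, so high values will be hard to distinguish.

I must tell the modelers that this assumes conformation dominates band shape, and that droplets peaking below pure DPPC-d62 are out of range, with their ratios probably overstated.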